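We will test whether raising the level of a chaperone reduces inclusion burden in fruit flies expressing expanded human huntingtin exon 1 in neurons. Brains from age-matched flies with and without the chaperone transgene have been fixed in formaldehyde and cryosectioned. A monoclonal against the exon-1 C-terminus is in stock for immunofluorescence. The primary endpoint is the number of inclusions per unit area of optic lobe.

Counts will be based on two epitopes, because a decrease seen with one clone could reflect either fewer inclusions or less available epitope.

Sections will receive the C-terminal antibody together with an antibody to the pure proline repeats from a second host species. The former tends to outline inclusions, whereas the latter can label their interiors but misses some. We will select the partner by trying several clones on both genotypes. No retrieval will be performed, as it could change these differences, and nontransgenic brains will establish background.

The count will equal objects seen only in the first channel, plus those seen only in the second, plus those seen in both. We will divide by area and also compare genotypes within each channel.

Central line profiles will classify every object as ringed, filled or unlabeled per antibody. Rings filled in the other channel will indicate unequal epitope availability rather than general IgG exclusion. Rings shared by all clones will remain unexplained. These expectations come from cultured human cells and one mouse model, so our own co-stains must establish whether they hold in flies.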